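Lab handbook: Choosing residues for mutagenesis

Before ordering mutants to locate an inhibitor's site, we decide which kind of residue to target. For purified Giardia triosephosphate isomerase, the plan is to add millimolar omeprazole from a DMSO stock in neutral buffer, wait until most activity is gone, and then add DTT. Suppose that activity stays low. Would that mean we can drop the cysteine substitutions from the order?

No. Unacidified omeprazole blocks this enzyme's cysteines, and DTT halts the inactivation without restoring activity or thiols.

1. Follow activity after adding 5 mM DTT, beside DTT-free and drug-free controls, because only a rise shows reversal.
2. Sample before and after 15 minutes with DTT. Spin and desalt, since precipitate, drug and DTT interfere with thiol counting.
3. Assay with 1 mM Ellman's reagent in 5% SDS. Identically handled drug-free protein supplies the full count.
4. If thiols are missing, order the cysteine mutants despite the failed rescue.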